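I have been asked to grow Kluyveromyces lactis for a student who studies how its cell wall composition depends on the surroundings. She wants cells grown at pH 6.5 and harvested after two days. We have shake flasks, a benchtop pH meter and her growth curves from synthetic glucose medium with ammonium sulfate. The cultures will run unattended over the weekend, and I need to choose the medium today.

Setting her usual medium to 6.5 won't last, because ammonium uptake will drag it below 4. Urea alone pushes pH upward, and it can markedly slow Saccharomyces, so I won't assume it is harmless here. Strong buffer is risky too, since even about 35 mM citrate-phosphate can cause a long lag at neutrality.

What matters most is splitting the nitrogen so that the two drifts largely cancel. Per liter, I'll use 2.5 g ammonium sulfate, 2.5 g urea, 20 g glucose, her supplements and 1.7 g yeast nitrogen base without amino acids or ammonium sulfate. Then 14.2 mM Na₂HPO₄ and 2.9 mM citric acid should suffice. I'll adjust to 6.5 with either buffer stock and filter-sterilize, as heat breaks down urea.

I'll warn her to expect a fall of up to half a unit. Evidence across strains is thin, so I'll first compare lag, growth rate and final density with her usual medium, reading supernatant pH at the start, middle and end. If the lag stretches, I'll cut the buffer.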